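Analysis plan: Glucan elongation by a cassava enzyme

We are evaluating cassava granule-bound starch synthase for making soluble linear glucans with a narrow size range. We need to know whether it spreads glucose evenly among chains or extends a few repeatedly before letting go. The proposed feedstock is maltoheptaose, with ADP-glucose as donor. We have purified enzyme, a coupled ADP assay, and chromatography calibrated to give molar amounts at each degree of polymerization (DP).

We will first establish whether the feedstock lies at a change in enzyme behavior. The barley counterpart appears distributive on short chains, builds up DP7, and becomes faster and apparently processive from about DP8. At such a boundary, maltoheptaose could give a tail simply because its products react faster. That threshold is inferred for one enzyme, so cassava needs its own measurement.

Initial rates on DP3 to DP10, at one subsaturating molarity, will provide relative rates k. Our primary acceptor will be DP8 or longer, at or beyond any jump. A parallel maltotriose reaction will show where chains accumulate. Each will contain 5 mM acceptor and 7.5 mM donor, sampled from a few percent conversion up to donor exhaustion.

Both series will be compared, at equal glucose incorporated, with concentrations from the distributive model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n). Rates beyond DP10 will initially be fixed at the DP10 value and then varied.

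Evidence for processivity will require an excess early tail and, on the long acceptor, a multiple-addition fraction that stays positive when extrapolated to zero conversion. Conclusions will be stated by length.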